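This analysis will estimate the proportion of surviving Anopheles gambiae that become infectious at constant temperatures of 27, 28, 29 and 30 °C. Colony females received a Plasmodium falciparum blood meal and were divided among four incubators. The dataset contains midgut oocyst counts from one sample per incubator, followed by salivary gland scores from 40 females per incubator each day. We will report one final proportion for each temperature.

Reporting oocyst prevalence as the final proportion could overstate infectiousness roughly sevenfold at 30 °C, because established infections increasingly fail to reach the glands above 28 °C. We will therefore estimate conversion from oocysts to gland sporozoites separately at every temperature.

Midgut and gland data will be fitted jointly, with gland positives treated as binomial with probability O × C × F(t). These terms represent oocyst prevalence, conversion and the completed fraction of successful infections. We will report O × C with its interval, checking C against plateau gland prevalence divided by oocyst prevalence.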